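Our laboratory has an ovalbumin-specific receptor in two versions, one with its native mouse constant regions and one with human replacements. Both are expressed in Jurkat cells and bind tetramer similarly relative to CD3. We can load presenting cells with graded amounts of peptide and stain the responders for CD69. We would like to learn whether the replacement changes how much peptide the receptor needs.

Harvest at about 4 hours, for the following reason. Suppose, as a rough sketch, that a cell gains CD69 at a rate s × d, where s is receptor sensitivity and d is dose, until it reaches a ceiling C. Its level at time t is then the smaller of s × d × t and C.

Below the ceiling, equal responses at equal times require s(strong) × d(strong) = s(weak) × d(weak). The sensitivity ratio is therefore d(weak)/d(strong), which a titration supplies.

However, both lines reach C at every dose above C/(s(weak) × t). That boundary falls as time passes. Thus a dose that distinguishes the versions early may show nothing after a night in culture, even if they are some tenfold apart.

So titrate the peptide, stop all wells together early, and divide the doses giving equal, submaximal CD69 intensity. Require matching anti-CD3 responses over that same interval, or s may reflect the cell line itself. Four hours is no proven optimum, so test 2, 4, 6 and 20 hours and pick a point between background and plateau for the stronger version.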